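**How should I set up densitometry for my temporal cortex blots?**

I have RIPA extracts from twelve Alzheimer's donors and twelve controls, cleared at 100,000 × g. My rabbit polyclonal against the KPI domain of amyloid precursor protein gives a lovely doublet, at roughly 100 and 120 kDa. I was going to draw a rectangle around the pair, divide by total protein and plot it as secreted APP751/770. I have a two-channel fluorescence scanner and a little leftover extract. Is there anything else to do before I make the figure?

**Best answer**

Yes, find out what those bands are. They look like sAPPα and sAPPβ, but anti-KPI can pick up something near 100 kDa that neither fragment's specific antibody sees. It might be immature APP or APLP2, a relative with its own KPI domain. Adding it could hide a group difference or create one.

Also, RIPA solubilises full-length APP, so your spin has not removed it. Cleavage takes off only about 5–10 kDa and glycosylation shifts mobility too, so full-length and secreted forms can share your upper band.

Here is what I would do.

1. Pool the leftovers and run them on a 7.5% gel. Probe with your rabbit anti-KPI and a mouse cleavage-specific anti-sAPPα in separate channels. If your anti-sAPPβ is also rabbit, give it parallel lanes.

2. Find the KPI band that overlaps the upper sAPPα band, and note its ladder position. Being close to the lower sAPPα band proves nothing, since that comes from APP695, which has no KPI domain.

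3. Put a tight box of constant size around that upper KPI band alone. Set its bottom edge at the dip above the 100 kDa band, and take background away from both. Check the box against the overlap on every membrane you co-probe.

4. Log the lower band separately as unidentified. Decide what to do with unresolved lanes while you are still blinded.

5. Divide by total protein and label the axis "APP-KPI immunoreactivity".

6. For secreted forms, quantify the upper band from each cleavage-specific antibody. Your KPI signal would only earn the label "secreted" with something like a detergent-free, high-speed supernatant shown to lack full-length APP using an antibody to the intracellular C-terminus.

The extra band has been described with just one antiserum in a little frontal cortex material, so let your own overlay decide whether it applies to you.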